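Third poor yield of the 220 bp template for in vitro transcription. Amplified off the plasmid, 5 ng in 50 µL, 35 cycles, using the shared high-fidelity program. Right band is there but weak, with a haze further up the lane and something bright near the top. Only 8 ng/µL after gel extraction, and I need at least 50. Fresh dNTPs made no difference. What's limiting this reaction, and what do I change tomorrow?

Most likely the shared program's extension is far too long for 220 bp. Even with inward-facing primers, polymerase can run around the plasmid, and 35 cycles builds long products that compete with the short one. The bright material is too much to be my 5 ng input. A band at plasmid length plus 220 bp would fit, so I'll check against a ladder.

Tomorrow I'll use 5 to 10 seconds of extension, 25 cycles and 0.5 ng of plasmid, linearised outside the amplicon. Running the old program alongside will confirm it. If haze persists, mispriming is next, so I'll try an annealing gradient, calculated without any promoter tail. Failing that, I'll reamplify a 1:100 dilution of my purified band for 20 cycles.

Gel extraction is also costing yield. Once the band is clean, I'll pool four 50 µL reactions over one PCR cleanup column and elute in 20 to 30 µL, which should comfortably exceed 50 ng/µL.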